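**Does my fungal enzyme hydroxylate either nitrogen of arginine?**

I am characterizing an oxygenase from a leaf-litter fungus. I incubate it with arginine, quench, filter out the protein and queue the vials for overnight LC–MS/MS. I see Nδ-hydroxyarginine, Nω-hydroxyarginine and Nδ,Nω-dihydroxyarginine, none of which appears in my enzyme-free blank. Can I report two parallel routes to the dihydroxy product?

**Best answer**

Dihydroxyarginine can revert to monohydroxyarginine without enzyme, so either apparent intermediate could come from your final product. Your blank never contained that product and cannot reveal this.

Inject a fresh sample immediately after quenching and filtering. Keep it at room temperature with an internal standard, then reinject after hours, a day and a week, tracking each isomer separately. Any isomer that grows as dihydroxyarginine disappears has a nonenzymatic source. Evidence for this is limited, and direct formation may also occur, so check whether your decay is fast enough to explain the fresh signal.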